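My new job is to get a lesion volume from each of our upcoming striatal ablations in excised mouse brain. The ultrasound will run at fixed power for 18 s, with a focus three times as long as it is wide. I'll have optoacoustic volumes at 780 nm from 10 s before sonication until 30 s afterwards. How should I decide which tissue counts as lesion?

The light has to enter the thing I'm destroying. Whenever damage obstructs the probe, the worst damage may give a modest reading. Here heat boosts the signal, but coagulation adds scattering and probably shades the centre. Outlining the brightest voxels could leave out the core.

I'll look instead for a rise that turns down while the power is on. I'll normalise to baseline, drop voxels that fall from the outset, and average in 0.3 mm shells elongated threefold along the beam. Each gets an exponential heating fit over those 18 s only, since cooling also lowers the signal. A clear but interrupted rise with R² under 0.95 counts as lesion. The outermost such shell's inner and outer radii give a range through V = 4πr³. Not every lab sees this downturn, so I'll test both it and my cutoff against histology.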